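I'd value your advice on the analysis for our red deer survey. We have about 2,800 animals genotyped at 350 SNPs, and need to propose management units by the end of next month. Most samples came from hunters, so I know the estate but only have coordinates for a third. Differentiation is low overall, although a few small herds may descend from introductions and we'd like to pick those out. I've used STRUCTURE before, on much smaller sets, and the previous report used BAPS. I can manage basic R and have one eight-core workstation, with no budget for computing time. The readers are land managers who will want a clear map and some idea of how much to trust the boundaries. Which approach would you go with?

I'd use STRUCTURE, with estate as the LOCPRIOR label. It handles weak differentiation well, needs no coordinates and is feasible on your workstation.

- Remove duplicates, thin close relatives and drop animals or SNPs with over 10% missing calls. Run a PCA to spot outliers, including possible sika hybrids.
- Use admixture and correlated frequencies for K from 1 to 12, with ten replicates, 50,000 burn-in and 100,000 further iterations. Allow a separate alpha per cluster, starting near 0.1, to help with unequal population sizes.
- Spread runs across the cores with Structure_threader. Budget a week or two, but time one run first.
- Choose K by likelihood, replicate agreement and geography, since delta K favours two. Rerun each main cluster separately to find small introduced herds, then compare those with stocking records.

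Run BAPS too, for continuity with the last report and because it quickly picks out distinct herds. A low maximum K makes its starting partition coarse, so even agreeing runs can miss small, weakly differentiated herds. Cluster by estate first and note the best log marginal likelihood. Then cluster the same animals individually, raising the maximum, into the hundreds if needed, until the score matches or beats that benchmark and stops improving. If STRUCTURE proves too slow, snmf in the R package LEA is much faster, though it lacks the help from estate labels.

For the map, colour estates by proposed unit, with paler shading for mixed ancestry or fewer than about ten samples. Draw solid boundaries where methods agree and the split survives without LOCPRIOR, and dashed ones elsewhere. Where ancestry changes gradually, follow roads, fences or existing management groups, and tell readers those lines are practical choices.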